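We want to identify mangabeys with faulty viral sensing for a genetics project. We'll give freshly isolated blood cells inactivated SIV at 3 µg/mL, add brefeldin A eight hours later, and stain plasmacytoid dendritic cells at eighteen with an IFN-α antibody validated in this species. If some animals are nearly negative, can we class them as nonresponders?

Poor antibody recognition would be most people's first thought, but yours is validated.

I'm more concerned that you trigger a process and only begin observing much later. Whatever has run its course by then looks as though it never happened. After a gene needed by mouse sperm precursors is deleted, for example, affected cells die off, and late samples suggest that deletion barely worked.

Your vanishing evidence is secreted IFN-α. You would undercount responders and might search healthy animals for a sensing defect.

Mangabey induction is already strong at two hours and fades sooner than in rhesus macaques, so add 10 µg/mL brefeldin A at two hours, keeping your harvest time. Continue to process blood immediately, since a few hours' wait reportedly weakens these cells. Before classing any animal as deficient, measure IFN-α mRNA without brefeldin A at 2, 4, 8 and 18 hours.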